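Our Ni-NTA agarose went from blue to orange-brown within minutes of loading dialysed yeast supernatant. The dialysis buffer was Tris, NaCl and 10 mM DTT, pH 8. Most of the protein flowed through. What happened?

The DTT reduced the nickel. At 10 mM and pH 8 it readily turns Ni-NTA brown and compromises binding. Your protein is probably fine, so keep the flow-through cold.

Dialyse that flow-through against two or three changes of at least 50 volumes of 20 mM Tris, 300 mM NaCl, pH 8, then load it onto fresh resin. Most secreted proteins need no reducing agent, and DTT can break their disulfides, so check activity and run a non-reducing gel afterwards. If yours does need one, use 0.5 mM TCEP or 5 mM 2-mercaptoethanol.

Before committing the batch, mix 1 mL with 50 µL of resin for 30 minutes and compare input, unbound and eluted samples on a gel. If the resin stays blue but binding is still poor, check the tag by anti-His blot, since yeast proteases can remove it. If the resin turns white, residual medium components are stripping the nickel, so dialyse further or use a strip-resistant resin.

The brown resin can often be rescued. Wash with water, strip with 100 mM EDTA at pH 8, rinse thoroughly, recharge with 100 mM nickel sulfate, then rinse and equilibrate. Replace it if it remains brown after stripping.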